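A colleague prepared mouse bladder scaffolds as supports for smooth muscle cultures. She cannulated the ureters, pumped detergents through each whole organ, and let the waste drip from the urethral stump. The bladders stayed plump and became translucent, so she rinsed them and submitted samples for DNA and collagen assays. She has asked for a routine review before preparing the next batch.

Residual DNA and collagen readings reflect how fluid passed through the tissue as well as which detergents it carried. Plump bladders were filling. In rats, filling roughly doubles or triples retained DNA, thins the wall and removes much of the matrix, so translucency is little reassurance.

She should cut off the apex next time and keep the opening wide enough to prevent swelling. Neither the benefit nor the flow rate is established for mice, so she should compare opened, intact and native bladders for DNA, collagen, glycosaminoglycans and thickness.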